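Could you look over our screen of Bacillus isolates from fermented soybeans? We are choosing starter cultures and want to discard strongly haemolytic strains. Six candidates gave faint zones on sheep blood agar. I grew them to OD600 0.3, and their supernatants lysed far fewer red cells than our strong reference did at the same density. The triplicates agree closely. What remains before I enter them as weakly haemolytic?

Add a denser harvest. In Brachyspira hyodysenteriae, an isolate can look weak on agar and in early broth cultures, yet match a strong reference later. Whether your Bacillus strains do this needs testing, and triplicates at 0.3 cannot tell you.

1. Use pilot growth curves to choose an early and a later density. Harvest independent cultures of every candidate, the strong reference and a known weak control at both, matching within about 0.05 OD units.
2. Incubate the supernatants with washed sheep erythrocytes, including sterile broth and detergent controls. Convert absorbances to percentage lysis with 100 × (sample − broth)/(detergent − broth). Dilute the supernatants if lysis saturates.
3. Compare candidates with the reference within each density, correct for multiple comparisons, and weigh differences against control variation.
4. Enter a candidate as weak only if it is clearly lower both times. One that catches up is strong in capacity and should be flagged as density dependent.

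Harvest later still if activity is climbing. For now, all six are unresolved, and even confirmed weak haemolysis would not establish food safety.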